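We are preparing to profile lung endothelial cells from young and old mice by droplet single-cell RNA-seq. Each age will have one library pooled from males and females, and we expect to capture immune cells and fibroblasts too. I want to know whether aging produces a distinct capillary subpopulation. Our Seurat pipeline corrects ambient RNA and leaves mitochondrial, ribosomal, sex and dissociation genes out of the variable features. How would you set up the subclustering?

Add Cmss1 and Cdk8 to the genes you leave out of the variable features, and keep their counts. They can run higher in one library across cell types, enough to pass a twofold cutoff and distort subclusters. Your lists miss them, and the shift can survive ambient correction. It is known in mouse cortical glia with 10x 3' v3.1 chemistry, so in lung it is something to check for. The exclusion is cheap enough to apply from the start.

1. Collect your usual genes in `exclude` and check all symbols against your annotation. If the mice are transgenic, include the overexpressed gene and its pseudogenes.

2. Subset the endothelium and run `SCTransform` or `FindVariableFeatures`. Before PCA, run the lines below, which also drop two noncoding RNAs that can add unwanted variation. This list is serviceable, though not shown to be better than others.

```r
exclude <- c(exclude, "Cmss1", "Cdk8", "Gm42418", "Malat1")
VariableFeatures(endo) <- setdiff(VariableFeatures(endo), exclude)
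```

3. Run PCA and cluster. Plot Cmss1 and Cdk8 by library in endothelium, immune cells and fibroblasts to see whether your tissue has the shift.

4. If clusters still follow library, find genes that change in the same direction in every major cell type, beginning with an absolute log2 fold change above 1. Try excluding the scattered, unrelated ones. Retain coherent programs, such as an interferon response, because they may be real.

5. Look for a small, stress-marked cluster limited to one sex in one library. A reasonable way to handle one is to assign sex from Xist and Y-linked counts, remove the cluster and report doing so. Discarding all cells of unclear sex can cost about a third of the data, although those cells tend to be low quality.

In your design, age changes together with the animals and the preparation. Treat an old-only subpopulation as a candidate, and obtain replicate libraries before describing Cmss1 or Cdk8 as age-regulated.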